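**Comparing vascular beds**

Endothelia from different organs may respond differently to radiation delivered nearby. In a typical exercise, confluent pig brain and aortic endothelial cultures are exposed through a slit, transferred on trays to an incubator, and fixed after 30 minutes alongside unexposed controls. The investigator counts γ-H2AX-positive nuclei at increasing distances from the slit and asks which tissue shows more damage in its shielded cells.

A fair comparison requires cultures that remain warm and stationary, in unchanged medium, from irradiation to fixation. Bystander signalling appears to work as a relay in which responding cells release further messengers, including ATP. Tilting a tray probably disperses these from the cell surface and can lower damage even millimetres away. Identical transport is no safeguard, because the two tissues may lose different amounts, while unexposed controls have no induced signal to lose.

Prepare stationary and transported dishes of each tissue, each with matched shams, and fix all after the same interval. Locate the field with radiosensitive film. For every distance bin, calculate the excess as 100 × positive nuclei / total nuclei, minus the sham percentage. Compare tissues using their stationary excesses over a predefined band. Within each tissue, stationary minus transported excess estimates the handling bias.

The movement effect has only limited support, confined to brain endothelium soon after exposure, and aortic cells may behave differently. Its size should therefore be measured in each tissue and never borrowed from another.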